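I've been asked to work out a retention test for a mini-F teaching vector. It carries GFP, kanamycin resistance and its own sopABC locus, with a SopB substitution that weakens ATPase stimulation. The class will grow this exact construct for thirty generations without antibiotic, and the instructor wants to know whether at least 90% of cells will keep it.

A weakened protein, judged by its end result: that makes me pause, because a process with spare capacity can deliver normally despite considerable damage. In mini-F, partition genes beside their centromere can conceal defects that become glaring when the proteins come from another plasmid. Why is unsettled, but it may well happen with this allele.

Could it mislead me? Only if I took good retention to mean healthy SopB, or tried to rank alleles. The instructor needs neither. Whatever tolerance this arrangement provides in my flask, it will also provide in class.

I'll test the vector as built, using the class's host, medium and temperature. I'll grow three independent cultures for thirty unselected generations, plate without antibiotic, patch colonies onto kanamycin, and compare the resistant fraction with 90%.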